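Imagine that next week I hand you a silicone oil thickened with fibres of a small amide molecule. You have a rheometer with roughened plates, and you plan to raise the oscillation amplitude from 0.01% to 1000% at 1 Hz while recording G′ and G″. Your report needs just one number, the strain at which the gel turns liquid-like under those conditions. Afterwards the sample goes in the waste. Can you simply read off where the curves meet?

You can, and it is worth seeing why. The crossing point gets people into trouble when they use it to justify a claim about healing. They pass it, watch the stiffness return, and announce that the gel survives harsh treatment. Yet a gel like this can come back almost entirely from 100% strain and get back only around a tenth of its measured G′ after extended shearing at 700%. Anyone claiming recovery from rough handling needs both a gentle and a harsh test, each compared with the starting modulus.

Now look at what I asked you for. I asked where the response becomes liquid-like. Nothing in your report concerns what happens afterwards, so you have no recovery to overstate.

Load a fresh sample, let G′ settle, and run your sweep, keeping an eye on the edge as always. Plot both moduli against strain on logarithmic axes. Find the neighbouring points between which G″ overtakes G′, and interpolate to where G″/G′ equals one. Write down that strain, note that it was measured at 1 Hz, and hand it in.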